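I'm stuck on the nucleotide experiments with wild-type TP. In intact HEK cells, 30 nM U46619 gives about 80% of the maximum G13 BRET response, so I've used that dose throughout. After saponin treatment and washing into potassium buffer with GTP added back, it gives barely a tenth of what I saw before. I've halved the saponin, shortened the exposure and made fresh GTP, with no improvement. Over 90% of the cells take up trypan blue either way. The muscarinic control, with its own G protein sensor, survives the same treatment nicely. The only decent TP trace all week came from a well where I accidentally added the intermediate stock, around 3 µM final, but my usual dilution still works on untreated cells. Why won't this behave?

Your accidental 3 µM well is probably the clue: TP still works, but U46619 is less potent after permeabilisation. TP, like several prostanoid receptors, can lose affinity once the membrane is breached, so gentler saponin is unlikely to help. A roughly 30-fold shift would leave 30 nM barely active and 3 µM near maximal. Washing out cytosol can also shrink receptor reserve. Your muscarinic control need not share either problem.

The affinity loss varies between labs, so check the shift in your cells. Run U46619 from 1 nM to 30 µM on intact and permeabilised cells side by side, using your gentler saponin treatment and matched vehicle. Read for 15 to 20 minutes, since G13 exchanges nucleotide slowly, and check that pretreatment with 10 µM SQ 29,548 suppresses the 3 µM response.

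- If the curve shifts right with a useful maximum, even a smaller one, just adopt the new EC80. For nucleotide comparisons, use a saturating dose, probably around 10 µM, because nucleotides can themselves change agonist affinity.
- If the maximum is too low to use, check the buffer. Keep 1 to 2 mM free magnesium and titrate GTP from 0.1 µM to 1 mM, subtracting GTP-only wells. About 1 µM may be enough. Try 1 to 10 µM GDP if the baseline already looks activated.
- If even high doses fail, compare donor counts and acceptor fluorescence before and after washing to check for sensor loss, then try permeabilising directly in the reading buffer without washing.

If your U46619 comes in methyl acetate, evaporate it and redissolve in ethanol or DMSO before making the higher doses.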